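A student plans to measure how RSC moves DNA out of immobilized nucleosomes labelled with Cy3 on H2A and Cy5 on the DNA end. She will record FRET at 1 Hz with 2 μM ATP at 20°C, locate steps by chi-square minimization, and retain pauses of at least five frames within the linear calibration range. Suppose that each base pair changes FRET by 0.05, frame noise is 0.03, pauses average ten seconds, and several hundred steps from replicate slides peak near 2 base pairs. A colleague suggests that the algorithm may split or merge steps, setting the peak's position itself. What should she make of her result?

Chi-square fitting locates steps by comparing plateau means, so noise averages down with pause length. With five to ten frames per plateau, the uncertainty in a step is roughly 0.013–0.019 FRET units. A 2 base pair step, at 0.10, is five to seven times that, and even single base pair steps would usually be detected.

Spurious splits would mostly give changes under one base pair, and real larger jumps offer no intermediate plateau to retain. Missed short pauses will merge some steps, but with ten-second average pauses most survive, so merging adds a tail without moving the peak. She can report a typical step of about 2 base pairs under these conditions.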